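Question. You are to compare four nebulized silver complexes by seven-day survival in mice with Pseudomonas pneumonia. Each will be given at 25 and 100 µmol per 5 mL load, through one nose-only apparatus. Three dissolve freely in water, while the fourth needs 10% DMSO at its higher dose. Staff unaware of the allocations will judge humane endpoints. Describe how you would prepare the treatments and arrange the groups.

Model answer. Biased endpoint decisions are an obvious danger in survival work, but the assessors here are blinded.

The harder problem is that one candidate needs an additive, which invites giving it to all for fairness. An ingredient held constant cancels only if its effect is also constant. If that effect varies with drug or dose, the comparison is distorted, and a drug-free control cannot reveal it.

Here the additive is DMSO. On limited evidence, and for unknown reasons, 10% DMSO removes most or all of the high-dose survival benefit of water-soluble silver complexes, reversing their dose response. Using it throughout could lead us to discard an effective dose of three candidates.

I would therefore reject a common DMSO vehicle. The three soluble complexes go in sterile water at both doses. The fourth is dissolved in DMSO and diluted with water to 10%. Each vehicle gets a concurrent infected sham. The soluble complexes also get bridging arms in 10% DMSO, at both doses. For each, I would calculate benefit over the matching sham, then report benefit in DMSO minus benefit in water, with a confidence interval. If benefits differ by vehicle, I would rank compounds only within a vehicle.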